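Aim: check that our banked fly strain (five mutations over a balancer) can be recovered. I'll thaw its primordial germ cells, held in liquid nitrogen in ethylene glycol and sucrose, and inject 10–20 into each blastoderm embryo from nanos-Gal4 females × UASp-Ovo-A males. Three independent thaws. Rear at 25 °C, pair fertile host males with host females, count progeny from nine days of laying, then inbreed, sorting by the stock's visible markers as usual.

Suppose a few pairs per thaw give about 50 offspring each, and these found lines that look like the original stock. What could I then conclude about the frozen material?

The obvious reading is that the frozen cells survived, colonised the host gonads and made functional eggs and sperm. Driving Ovo-A in the germline eliminates the hosts' own germ cells while leaving the somatic gonad able to support transplanted ones. A fertile pair should therefore produce offspring derived from the donor on both sides.

What could undo this is incomplete elimination, with a few hosts making their own gametes. Fertility alone would not distinguish that from rescue, especially when only a few pairs breed. However, host germ cells carry neither the five-mutation chromosome nor the stock's marked balancer, so they could not found lines with the original appearance. If just one parent contributed host gametes, host chromosomes would segregate during inbreeding and give unexpected classes, such as unmarked flies lacking the balancer, which routine sorting would expose. For escape to explain the result, it would have to reproduce the stock's marker pattern in several lines from each of three thaws, and it has no way to do that.

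The small number of fertile pairs is unsurprising. Only 10–20 cells enter each embryo, some are lost, only those matching the host's sex will make gametes, and both partners must be successfully colonised. That frequency reflects the whole procedure, so it is not a measure of the percentage of cells surviving storage. About 50 offspring from a pair is plenty to start a line.

The straightforward reading holds. The banked material contains viable primordial germ cells that can form both eggs and sperm and transmit the mutant chromosome and its balancer, as judged by the usual markers. Success from all three thaws shows that recovery is repeatable. Record the strain as recoverable after this storage period, with a yield of a few fertile pairs per thaw and about 50 offspring per pair over nine days.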